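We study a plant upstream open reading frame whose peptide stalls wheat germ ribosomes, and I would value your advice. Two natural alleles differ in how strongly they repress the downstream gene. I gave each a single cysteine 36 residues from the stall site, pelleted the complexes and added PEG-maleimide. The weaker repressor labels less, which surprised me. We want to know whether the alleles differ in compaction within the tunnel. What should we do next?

Map where each allele emerges before interpreting that difference. Cysteines that have cleared the ribosome label only partially, and the level they reach depends on the construct. An extended chain can reach only about half the level of a compact one, so your weakly labelled allele could be either.

1. Build a series for each allele, with lone cysteines about 20, 25, 30, 35, 40 and 45 residues from the P-site residue. Add sites until you have both a low, protected region and a flat, exposed region. If the peptide is too short, give both alleles the same cysteine-free N-terminal extension.

2. Process the isolated complexes side by side. Start with 1 mM of 5 kDa PEG-maleimide on ice for two hours, then quench, precipitate peptidyl-tRNA and separate the products. Subtract background and compute shifted/(shifted + unshifted).

3. Normalise each allele to its own exposed region, and report the interval in which it drops below 50% of that level. Base your conclusion on this comparison. The allele protected over more residues is more compact, however dark its shifted bands are. Matching intervals mean that no difference is resolved at this spacing.

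4. Include compact and extended references in wheat germ. The usual guides, roughly 21–25 protected residues for extended chains and 31–35 for compact ones, derive from one bacterial peptide and may not transfer. For an extended reference, use a compaction-blocking proline, or end the chain just short of the full arrest motif on mRNA without a stop codon. Verify that the full motif keeps its boundary on such an mRNA.

5. Treat parallel samples with RNase before labelling. Protected sites should become reactive, although labelling may stay below half.

6. Assay stalling independently, for example by toeprinting. Extended peptides can still arrest, so a moved boundary would not by itself explain weaker repression. Nor would it reveal whether the compact form is a local helix or is gathered along its length.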